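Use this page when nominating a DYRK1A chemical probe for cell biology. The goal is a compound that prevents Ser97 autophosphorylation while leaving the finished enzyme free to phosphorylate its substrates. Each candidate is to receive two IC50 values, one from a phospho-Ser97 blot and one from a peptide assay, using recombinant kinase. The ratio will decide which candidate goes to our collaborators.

The usual approach runs both assays on purified wild type, but that protein gains essentially no Ser97 phosphate with ATP, so the ratio is meaningless. The site is modified during folding, and neither dephosphorylation nor cold expression makes wild type usable.

1. Prepare Y319E in E. coli, inducing for 24 hours at 6 °C. This mutant starts with little p-Ser97 and acquires it with ATP.
2. Pre-incubate with each candidate, then add 100 µM ATP for two hours at 37 °C. Include vehicle and no-ATP tubes to define the range.
3. Fit (compound − no ATP)/(vehicle − no ATP) to a four-parameter logistic curve, so that only new phosphate counts.
4. Measure tyrosine and peptide phosphorylation on the same mutant. Conventional inhibitors can block all three reactions, while folding-selective ones can spare these two.
5. Look for large gaps. The assays differ in detection, substrate and pre-incubation, but that is unlikely to explain untouched peptide activity at over 100 times the serine IC50.
6. Because mutant potencies are provisional, nominate the most selective candidate that also blocks wild-type Ser97 phosphorylation when given to cells before induction.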